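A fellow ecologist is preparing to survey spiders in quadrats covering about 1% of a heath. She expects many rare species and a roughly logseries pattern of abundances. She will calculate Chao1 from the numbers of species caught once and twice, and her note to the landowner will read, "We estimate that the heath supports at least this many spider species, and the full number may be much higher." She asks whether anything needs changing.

Her plan is sound as written.

A survey of this size goes wrong when someone extrapolates a logseries to the whole region and puts Fisher's variance around the total. In a species-rich community, the real standard error is then about three to five times the quoted one, and the area-based variance is needed. It would also be a mistake to offer Chao1 as the full total, since under a logseries it falls about a third to a half short at 1% sampling.

The words "at least" settle the matter. She is claiming a minimum, and Chao1 is an estimator of a lower bound. A true total well above her figure would agree with what she tells the landowner. Fisher's variance appears nowhere in her calculation, so there is nothing to replace.

She should count the observed species s, those represented by exactly one individual, f₁, and those represented by exactly two, f₂. Chao1 is then s + f₁²/(2f₂), or s + f₁(f₁ − 1)/2 if f₂ is zero. I recommend that she run the survey and send the note with its present wording.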